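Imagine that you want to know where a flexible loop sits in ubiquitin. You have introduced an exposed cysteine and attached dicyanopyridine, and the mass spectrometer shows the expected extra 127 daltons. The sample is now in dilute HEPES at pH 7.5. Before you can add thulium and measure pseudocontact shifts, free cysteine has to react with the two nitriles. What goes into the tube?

Bring it to half-molar cysteine and 300 millimolar sodium chloride. You need both. Familiar cyanopyridine chemistry tempts you to leave ten millimolar cysteine overnight, but expect that to convert neither nitrile without salt, and just one with salt. Use 50 millimolar Tris and ten millimolar TCEP, adjust to pH 7.5, and allow thirty minutes at 25 degrees. How much salt helps may vary with the protein, so measure the mass again. You want another 208 daltons. If you gain only 104, you are halfway there.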